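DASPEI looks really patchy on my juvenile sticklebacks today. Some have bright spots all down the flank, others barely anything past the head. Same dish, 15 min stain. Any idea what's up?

My best bet is uneven dye exposure or handling damage, since the bright fish show the dye works. Stain two fish new to DASPEI separately in fresh 0.025% dye for 20 to 30 minutes in the dark, then rinse, anaesthetise and image immediately.

1. If both flanks light up fully, suspect crowding, undissolved dye or fading while fish waited. Mix well, stagger small batches and keep MS-222 out of the stain.
2. If gaps remain, especially on one side, netting may have scraped the exposed neuromasts. Transfer by cup and retry after a week's recovery.
3. If dim fish share a home tank, check for copper or recent medication, which can kill hair cells.
4. If the dim fish have had DASPEI before, repeat staining may be unreliable in sticklebacks, though results vary between labs. Check alongside previously unstained siblings, and if only those are bright, stain each fish just once.

If the same gaps persist in fresh fish, compare families or populations, because sticklebacks vary naturally in trunk neuromast number.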